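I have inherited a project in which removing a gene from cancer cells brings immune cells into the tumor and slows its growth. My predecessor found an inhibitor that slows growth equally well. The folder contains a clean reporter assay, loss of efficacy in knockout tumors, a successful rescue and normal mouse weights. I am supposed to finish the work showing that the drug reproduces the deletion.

The drug goes everywhere in the mouse, while the deletion stays in the graft. Nothing in this folder tells me what happened to the exposed leukocytes. A mouse can lose many and keep its weight.

I should read up on anything else this molecule hits, especially in dividing cells. Acriflavine is my warning: it can mimic the growth effect of Ago2 loss while roughly halving an infiltrate that deletion expands. Support for that is limited and other labs' results vary, so I need my own measurements.

I will repeat both comparisons in intact and Rag2-deficient animals, divide each intervention's mean volume by its control's, and test for an interaction with host on the log scale. If the knockout's ratio returns to 1 without lymphocytes and the drug's stays low, they work differently.

I also need CD45+ counts and subsets per milligram, around day five and afterward. A fall sends me to blood, spleen and treated knockout tumors. Unless dependence and direction both match, I will argue mechanism from genetics and seek another compound.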